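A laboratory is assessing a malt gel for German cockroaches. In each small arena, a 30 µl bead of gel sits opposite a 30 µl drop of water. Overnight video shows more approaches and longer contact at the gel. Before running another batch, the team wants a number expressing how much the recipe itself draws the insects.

Consider how a count accumulates. As a rough model, let expected visits be A × D × F, where A is activity in that arena, D is the droplet's appeal as a moist object, and F is the effect of its ingredients.

Dividing within an arena cancels A:

gel / water = F × D(gel) / D(water).

This equals F only if both objects are equally appealing. Yet fruit flies can visit non-nutritive agar several times as often as water, and cockroaches might too. We need a denominator whose D is closer to the gel's.

Prepare 30 µl beads of plain agar, trying 1–2% and confirming that they stay raised overnight. Pair them directly with the gel, randomising sides. Report gel visits / agar visits with a confidence interval, treating arenas as replicates. This approximates F insofar as the objects match.

Run agar against water separately to learn whether cockroaches respond to the blank. Do not multiply ratios across pairings, because a droplet's appeal changes with its neighbour. If the gel-to-agar interval includes one, added attraction is unproven, although the recipe may still encourage feeding.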